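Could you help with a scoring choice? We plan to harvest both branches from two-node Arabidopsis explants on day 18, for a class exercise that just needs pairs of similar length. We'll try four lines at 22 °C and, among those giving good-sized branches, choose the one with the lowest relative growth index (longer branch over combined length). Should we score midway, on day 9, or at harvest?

Scoring at harvest reduces a long process to its last moment, which misleads when you care about an earlier difference that has since closed. For instance, a serotonin lesion in rat cortex can look like a failure months later, probably because the nerve fibres regrow. With explants, a dominant branch can stop while its suppressed partner catches up, so a low final index can hide strong competition.

That error requires you to draw a conclusion about competition, though, and you only want matching lengths on day 18. Some of your pairs may well grow in turn, and they will serve the class just as well as pairs that grew together. Measure once, at harvest, and take the line with good-sized branches whose index is nearest 0.5.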